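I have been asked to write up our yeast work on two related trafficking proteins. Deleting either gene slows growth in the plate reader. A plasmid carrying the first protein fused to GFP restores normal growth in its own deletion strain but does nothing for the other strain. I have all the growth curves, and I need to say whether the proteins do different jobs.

Most people would cite the self-rescue and declare the jobs different. But GFP could leave enough activity for the protein's own job and too little for its relative's, even in the same growth assay. I will give each strain empty vector, each untagged gene and the fusion separately, compare growth with wild type, and check expression by immunoblot. If the untagged first protein rescues the second strain, it can substitute at that dose. I can claim a distinct function only if it fails despite adequate expression and self-rescue, while the second protein succeeds.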